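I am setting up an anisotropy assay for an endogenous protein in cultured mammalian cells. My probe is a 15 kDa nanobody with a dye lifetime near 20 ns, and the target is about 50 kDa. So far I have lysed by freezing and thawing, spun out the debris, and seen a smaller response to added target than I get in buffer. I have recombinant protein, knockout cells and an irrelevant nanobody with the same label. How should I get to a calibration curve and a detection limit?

Digest the lysate's DNA and RNA before you characterize anything. Both remain in clear supernatant, where they may slow free probe by raising viscosity or binding the dye.

The relation r = r0/(1 + τ/θ) shows why this matters. With limiting anisotropy r0 = 0.4, lifetime τ = 20 ns and rotational correlation time θ near 9 ns, free probe should read 0.12, against about 0.26 when bound. Lengthening its θ by half gives 0.16, using up a quarter of your window.

1. Suspend 50 million cells per mL in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free protease inhibitors. Freeze and thaw three times.
2. Add a Benzonase-type nuclease, which needs that magnesium, and incubate for 90 minutes at 37 °C. Try colder conditions for an unstable target.
3. Centrifuge for 20 minutes at 20,000 × g and 4 °C. Give the supernatant 10 minutes with probe before reading.
4. Compare the irrelevant nanobody in buffer, digested lysate and lysate incubated without enzyme. Raise the dose or time until background levels off, and check by immunoblot that the target remains intact and soluble.
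5. If an offset persists, examine probe-free lysate for optical background, then test for nonspecific binding.
6. Subtract a parallel irrelevant-nanobody reading from every sample. Subtraction cannot recover lost range, so you still need the digestion.
7. Spike recombinant target into identically digested knockout lysate, staying below saturation. Top up with knockout lysate so that all wells contain equal total lysate.
8. Calculate the detection limit as 3.3σ/slope, taking σ as the standard deviation of digested, target-free blanks.

Viscosity is the suspected mechanism but has not been proven. Measure the drop in your own preparation and report it as nuclease-sensitive background. Expect little gain if your samples already contain little nucleic acid.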